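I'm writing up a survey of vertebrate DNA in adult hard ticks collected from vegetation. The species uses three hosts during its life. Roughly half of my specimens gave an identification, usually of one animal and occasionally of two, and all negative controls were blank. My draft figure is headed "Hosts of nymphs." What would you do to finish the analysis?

Relabel the figure "Larval or nymphal meals, stage unresolved." Larval host DNA can last through two molts and appear about as often as nymphal host DNA, sometimes unaccompanied, so even your single identifications cannot be called nymphal. Retain the pairs once cross-hybridization is excluded, as they may reflect two meals. Plot each host's fraction of all detections, counting it once per tick. Naming nymphal hosts takes independent evidence, such as nymphs removed from animals. Reports of this persistence are few and mixed, so test it in adults reared on known, differing hosts.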